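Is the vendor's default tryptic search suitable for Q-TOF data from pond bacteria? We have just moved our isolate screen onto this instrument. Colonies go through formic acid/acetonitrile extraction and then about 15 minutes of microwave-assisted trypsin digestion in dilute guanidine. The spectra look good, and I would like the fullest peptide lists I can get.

Raise the missed-cleavage limit to five, allowing about 6,000 Da and correspondingly higher lengths and charges. Quick, hot digests can consist mostly of long, partly cut peptides that a limit of two never scores, whatever the analyzer. Expect roughly double or triple the identifications, although that is unconfirmed for your setup.

To check, plot M = z × (m/z − 1.0073) for all fragmented precursors, including unmatched ones, and look for a large population above 3,000 Da. Then step the limit upward from two at 1% false discovery rate, keeping the value where counts level off.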